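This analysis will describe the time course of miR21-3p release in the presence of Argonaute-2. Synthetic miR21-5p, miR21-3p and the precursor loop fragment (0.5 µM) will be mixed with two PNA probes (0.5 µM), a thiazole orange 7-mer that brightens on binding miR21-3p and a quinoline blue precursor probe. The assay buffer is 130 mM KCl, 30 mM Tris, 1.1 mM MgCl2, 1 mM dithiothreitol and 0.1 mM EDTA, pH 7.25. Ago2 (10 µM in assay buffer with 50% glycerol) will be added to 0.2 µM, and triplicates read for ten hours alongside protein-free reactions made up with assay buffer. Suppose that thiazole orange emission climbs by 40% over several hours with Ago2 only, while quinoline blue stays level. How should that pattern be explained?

Let's follow miR21-3p. It starts paired with miR21-5p, largely hidden from our short probe. When Ago2 loads the duplex and keeps 5p as its guide, 3p is released, the probe binds, and thiazole orange brightens as its rotation is restricted. Spontaneous strand exchange would also appear in our protein-free reactions.

What else arrives with Ago2? The stock is diluted fiftyfold, so the only buffer mismatch is 1% glycerol. Thiazole orange responds to viscosity, but this raises viscosity by only roughly 3%, and does so on mixing. It cannot reasonably give a 40% climb over hours.

Could the probe instead stick to the protein? Nonspecific binding should be fast and would probably affect the similar quinoline blue probe too. That channel stays level, which also argues against evaporation or general optical drift.

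We should therefore read the pattern as gradual, Ago2-dependent release of miR21-3p, consistent with loading of miR21-5p and ejection of its partner. Quinoline blue stays level because no intact precursor is being made or consumed. Our 0.2 µM Ago2 could process at most 40% of the duplex in one turnover, but a 40% fluorescence rise does not mean 40% release. That conversion needs a free miR21-3p calibration.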